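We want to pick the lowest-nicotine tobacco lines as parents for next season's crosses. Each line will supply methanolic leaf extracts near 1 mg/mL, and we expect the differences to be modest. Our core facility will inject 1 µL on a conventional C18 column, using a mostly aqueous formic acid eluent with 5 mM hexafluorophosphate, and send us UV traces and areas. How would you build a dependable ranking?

Most people would average duplicate injections and sort the means. Averaging will not repair these peaks, though: at 5 mM salt, just 1 µL of nicotine at that strength in methanol gives distorted shapes that change with each run.

Ask the facility for 20 mM hexafluorophosphate, which gives good peaks, with longer retention, from the same injection. Dissolving samples in mobile phase or injecting 0.5 µL works too. Have them overlay repeats of the strongest standard in your actual solvent and volume. Once shapes are good and areas agree, measure all lines that way and rank them by nicotine per dry weight.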